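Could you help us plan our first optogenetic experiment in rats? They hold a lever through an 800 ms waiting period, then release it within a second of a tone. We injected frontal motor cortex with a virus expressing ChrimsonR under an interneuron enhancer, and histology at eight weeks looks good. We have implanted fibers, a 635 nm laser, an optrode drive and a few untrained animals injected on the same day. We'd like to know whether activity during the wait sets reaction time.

Your most important decision is the pulse rate, which should be as low as full silencing allows. Driving interneurons with ChrimsonR can suppress cortex for much longer than opsin closure and GABA-A decay would suggest. With a conventional 40 Hz train, cortex might still be inhibited after the tone. The rats could then release slowly even if activity during the wait were irrelevant.

First, take 10 Hz, 2 ms pulses and 2 mW at the end of the patch cable as an opening guess. It comes from sparse evidence in strongly expressing mice, and may not carry over to rats or your enhancer.

Second, implant the optrode in your untrained animals, with the fiber stopping 200–300 µm short of the electrode tip. Record while they are awake, at the same time after injection as you will test behavior.

Third, present 800 ms trains at 5, 10, 20 and 40 Hz, roughly 20 of each. Save about 4 s before every train and several seconds after it.

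Fourth, for each inhibited unit, divide its firing rate during the train by its baseline rate and subtract the result from one. Alongside this suppression score, measure spikes in the gaps, any rebound, and how long normal firing takes to resume.

Fifth, pick the lowest rate scoring close to one, and insist that recovery be brief compared with the rats' usual reaction time. Reduce the rate if silence persists, and increase it if spikes break through. Explore power and pulse width if you cannot satisfy both demands. A closing ramp helps with rebound, but may leave persistent inhibition untouched.

Sixth, mix in trials with light during the intertrial interval. Performance should be normal, although only the recordings show whether cortex recovers in time.

Should you add the superior colliculus, calibrate it afresh from 20 Hz. With both sites on your one laser, run the lower rate, state that the other site is incompletely silenced, and use those settings for single-site comparisons too. Inhibitory projections from a subcortical site may also affect remote areas.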